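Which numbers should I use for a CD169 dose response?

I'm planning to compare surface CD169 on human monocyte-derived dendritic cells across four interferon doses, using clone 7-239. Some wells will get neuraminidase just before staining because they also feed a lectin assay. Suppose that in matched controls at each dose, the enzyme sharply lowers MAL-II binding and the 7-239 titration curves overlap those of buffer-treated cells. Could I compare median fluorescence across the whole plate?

Yes, you could. The comparison that needs extra care is one where removing sialic acid changes how well the antibody binds. That happens on a mouse lymphoid line overexpressing human CD169, where neuraminidase boosts 7-239 staining and hardly moves clone 7D2. There, 7-239 alone can give a false impression of upregulation, and 7D2 makes the better reference.

Your supposed controls dispose of that concern. The loss of MAL-II binding shows that the enzyme removed sialic acid, and the overlapping curves show that this did not inflate the antibody signal. Those controls also cover your own cells at every interferon dose you intend to compare.

Choose a saturating concentration from the titration, stain equal cell numbers under the same conditions, and keep the cytometer settings fixed. Gate on live single cells, subtract the appropriate background from each median, and plot the values against interferon dose. You have no need for a correction factor or a replacement antibody, so run the plate with 7-239 and read the differences as relative surface CD169 levels.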